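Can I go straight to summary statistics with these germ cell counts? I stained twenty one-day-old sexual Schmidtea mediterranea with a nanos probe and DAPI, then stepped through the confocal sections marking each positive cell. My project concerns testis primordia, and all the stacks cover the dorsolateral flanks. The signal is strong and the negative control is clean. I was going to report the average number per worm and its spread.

Yes, go ahead with the counts you have. The place where nanos misleads in hatchlings is the ventral area beside the brain, where the ovaries will form. Many positive cells there lack piwi-1 and are probably somatic, so a female count needs both probes.

Your stacks cover the dorsolateral flanks. In day-old sexual animals, essentially every nanos-positive cell in that region also expresses piwi-1, so a second probe would select the same cells you have already marked. You have no reason to restain or to scale the numbers down.

Make sure each nucleus was marked only once as you moved through adjacent sections, and add the two flanks to get a total for each worm. Then give the mean and standard deviation across the twenty animals, ideally with a plot showing the individual totals. The worm is your unit of replication. Describe the result as dorsolateral nanos-positive male germ cells per hatchling, and state the age and the boundaries of the imaged region in your methods.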